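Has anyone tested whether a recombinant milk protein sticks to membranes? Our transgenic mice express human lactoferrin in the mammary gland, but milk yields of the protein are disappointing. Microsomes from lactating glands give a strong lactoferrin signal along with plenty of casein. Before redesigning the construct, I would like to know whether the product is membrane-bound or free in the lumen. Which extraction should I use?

The standard choice is carbonate at pH 11.2, but it fails to empty organelles packed with casein. Even supplementing it with saponin, DTT and 1 M KCl leaves soluble contents that can float with membranes, so your lactoferrin could appear falsely attached.

Instead, break up the casein micelles as you open the vesicles. Give 100 µg of microsomal protein 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.1% saponin and 0.3% Tween 20, at 4°C with protease inhibitors. Collect the membranes (110,000 g, one hour), wash them, and load them in 60% sucrose under 40% and 10% steps (35,000 g, 15 hours). Blot the supernatant, gradient and pellet, including an unpermeabilised sample.

In rat, this removes β-casein while sparing membrane-associated αs1-casein. Its superiority rests on qualitative blots, and both mouse tissue and your cargo need validation. Require floating calnexin and essentially total release of protein disulfide isomerase, and check β-casein clearance too. Lactoferrin that still floats is then a credible candidate for direct or indirect membrane binding.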